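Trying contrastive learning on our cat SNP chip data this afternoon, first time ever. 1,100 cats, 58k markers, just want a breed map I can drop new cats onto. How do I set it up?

Run PCA first, since it takes minutes, accepts new cats and may be all the map you need. Then try to beat it:

1. Filter in PLINK to 95% call rate and 1% minor allele frequency, and prune with `--indep-pairwise 50 5 0.5`.
2. Hold out 20% of cats across breeds, keeping relatives together. One-hot encode genotypes, with missing as a fourth state.
3. Make two fresh copies of each cat per batch. For each, draw a rate uniformly from 0 to 99% and flip that share of calls by one allele (0 or 2 to 1, and 1 to 0 or 2 with equal chance), then mask 10 to 60%. The flips matter most, unrealistic as they look. Masking alone tends to place new animals much less accurately, probably because individuals stay easy to memorise.
4. Use dense layers of 256 and 128 units, with three outputs normalised to unit length. This gives you a globe, whereas two would give only a circle.
5. Train with NT-Xent loss, starting at temperature 0.2, batch size 256 and Adam at 0.001 for about 200 epochs.
6. Embed uncorrupted genotypes and assign held-out cats by their five nearest training neighbours. Compare three seeds against PCA, and plot with an Equal Earth projection.
7. Save the weights, marker order and counted alleles, so new cats need only a forward pass.

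Expect Persians and Exotics to overlap, and flag cats far from any reference, since crosses and unsampled breeds still land somewhere. If the map disappoints, UMAP on 30 PCs also accepts new cats.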